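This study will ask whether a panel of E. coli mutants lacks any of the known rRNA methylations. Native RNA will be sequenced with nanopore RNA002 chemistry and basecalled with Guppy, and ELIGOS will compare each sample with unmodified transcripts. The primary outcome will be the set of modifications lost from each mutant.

Methylated positions can go uncalled: in at least one wild-type strain, this analysis detects m6A2030 but misses m6A1618, m4Cm1402 and the three m5C sites. Because results vary by laboratory, we will determine detectability in our identically processed parent.

Each parent replicate will be downsampled to the mutant's site coverage (minimum 20 reads) and tested separately against the transcripts. Eligible sites must be called in every replicate, with no modification within 10 nucleotides explaining the signal. Other absences will remain undetermined. Only independently confirmed absences at eligible sites will enter the primary outcome.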